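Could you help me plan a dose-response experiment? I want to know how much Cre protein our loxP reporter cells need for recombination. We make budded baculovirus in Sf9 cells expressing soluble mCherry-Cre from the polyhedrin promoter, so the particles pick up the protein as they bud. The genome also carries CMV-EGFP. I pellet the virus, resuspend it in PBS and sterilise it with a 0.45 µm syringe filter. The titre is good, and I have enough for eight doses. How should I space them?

Remake the stock before choosing doses. Filtering concentrated baculovirus can severely reduce delivery of soluble protein while barely changing the titre, so your curve could greatly overstate how much virus you need. The likely, though unproven, explanation is that shear damages the loose envelope and releases the protein beneath it.

1. Clarify fresh culture at 4,000 × g for 10 minutes.
2. Pass the dilute supernatant through 0.45 µm PVDF. This is your only filtration, so work aseptically from here on.
3. Pellet in sterile tubes at 80,000 × g for 90 minutes. Gently resuspend the material from about 35 mL in 1 mL of ice-cold sterile PBS, pH 7.4.
4. Aliquot directly, keep at 4 °C and use within two weeks. Culture a sample, and remake the batch if anything grows.
5. Put serial dilutions on HEK293T cells and spin at 600 × g for 30 minutes. By flow cytometry, read mCherry at 4–8 hours for protein delivery and EGFP in parallel wells at 24 hours for DNA delivery.
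6. Calculate transducing units per mL as 0.1 × cell number, divided by the mL of stock giving 10% EGFP-positive cells.
7. Compare old and new stocks at equal, non-saturating units per cell. To separate the filter's effect from batch variation, also filter a spare portion of the new stock and include it. Weaker red with unchanged green indicates cargo loss.

Now try eight twofold dilutions of the new stock on your loxP cells, with an untreated control, and adjust the range if needed. Plot recombination against early cellular mCherry, which gives a relative measure of the Cre delivered. Do not use the fluorescence of the stock as your dose, because protein that has escaped from the particles still glows.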